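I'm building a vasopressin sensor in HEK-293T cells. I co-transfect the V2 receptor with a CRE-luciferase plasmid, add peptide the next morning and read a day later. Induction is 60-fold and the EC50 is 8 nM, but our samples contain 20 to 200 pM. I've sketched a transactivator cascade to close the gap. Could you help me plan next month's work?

Most people would titrate the plasmids, then build the cascade. But co-transfection can understate sensitivity a hundredfold or more, probably because cells receive very unequal copy numbers. Titration moves the average and leaves that spread. Integrate the receptor and remeasure first.

1. Put the constitutive receptor and the reporter in Sleeping Beauty transposons with different markers.
2. Transfect 600,000 cells for 16 hours with 500 ng receptor, 2,000 ng reporter, 250 ng transposase plasmid and 12 µg polyethyleneimine.
3. Select for about ten days, confirming that untransfected cells die.
4. Give the uncloned pool vehicle or 1 pM to 10 µM vasopressin in triplicate for 24 hours, alongside co-transfected and receptor-free cells.
5. Fit Hill curves with both plateaus and compare log EC50 across independent runs.
6. Check that 20 to 200 pM gives graded signals above the vehicle mean plus three standard deviations.

Evidence for the shift is narrow, so yours must be measured. If detection is marginal, screen a few dozen clones. Build the cascade only if stable cells still fail.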